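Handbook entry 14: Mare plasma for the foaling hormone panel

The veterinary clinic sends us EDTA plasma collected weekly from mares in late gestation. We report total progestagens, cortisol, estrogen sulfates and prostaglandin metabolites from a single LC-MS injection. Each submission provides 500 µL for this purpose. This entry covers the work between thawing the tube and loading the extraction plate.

1. Mix in internal standards to track losses.
2. Add 10 µL each of proteinase K (20 mg/mL) and CaCl2 (0.25 M). Shake for 15 minutes at 37 °C, because intact proteins can drag bound hormones into the pellet. Do not substitute phosphoric acid, which can reduce recovery.
3. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, shake and centrifuge cold to remove column-fouling protein.
4. Load 750 µL of supernatant mixed with 450 µL of water onto HLB, since 25% methanol permits retention.

Evidence is limited, so first compare digested and undigested mare plasma.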